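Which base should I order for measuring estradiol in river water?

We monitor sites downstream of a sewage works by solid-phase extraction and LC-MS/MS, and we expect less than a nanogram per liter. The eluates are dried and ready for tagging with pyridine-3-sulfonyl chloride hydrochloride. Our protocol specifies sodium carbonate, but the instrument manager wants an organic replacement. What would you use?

Best answer: Order quinuclidine free base and dissolve it in acetonitrile. Allow at least two equivalents per equivalent of reagent, covering both its hydrochloride and the HCl released. You should get about as much derivative as carbonate provides. Most people would reach for 4-dimethylaminopyridine (DMAP), but that could more than double your quantification limit. It also costs about a third of the product with dansyl chloride, although it works with the activated aryl fluoride MPDNP-F, so the choice depends on the tag. Evidence is sparse, so compare raw areas from equally spiked, identically desalted quinuclidine and carbonate reactions.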